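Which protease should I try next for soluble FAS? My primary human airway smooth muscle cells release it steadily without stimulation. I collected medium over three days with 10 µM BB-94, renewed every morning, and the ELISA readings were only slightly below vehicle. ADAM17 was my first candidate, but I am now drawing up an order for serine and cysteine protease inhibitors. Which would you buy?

Knock down ADAM17 stably before ordering anything else. BB-94 and GM6001 can spare most of the shedding that occurs over days in resting cells, even when it depends on ADAM17 and you renew high doses daily.

Use two independent lentiviral shRNAs, since siRNA may wear off, alongside non-targeting, empty-vector and untransduced controls. After selection and recovery, collect medium for 72 hours, blotting for ADAM17 at both ends of that period. Express soluble FAS per cell and calculate the reduction as 1 − (knockdown ÷ non-targeting). Include at least three biological replicates and two donors.

Alongside this, overexpress TIMP-1, TIMP-2 and TIMP-3 individually against empty adenovirus. Suppression by TIMP-3 alone supports ADAM17, but check caspase-3 because TIMP-3 can kill cells.

If both shRNAs lower release, ADAM17 contributes, though perhaps indirectly. Move on only if depletion is strong and the confidence interval excludes a meaningful fall.

Evidence for this drug failure comes from one substrate in one cell type, so keep a BB-94 arm to see whether it applies to yours.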